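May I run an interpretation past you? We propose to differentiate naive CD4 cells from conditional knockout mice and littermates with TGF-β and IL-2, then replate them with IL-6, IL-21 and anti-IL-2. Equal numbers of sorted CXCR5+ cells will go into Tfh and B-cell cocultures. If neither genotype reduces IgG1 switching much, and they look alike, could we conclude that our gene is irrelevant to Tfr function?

Your sort uses one marker as evidence of a two-part identity, after a treatment aimed at that marker alone. Whenever the treatment can erase the other part, selection yields convincing-looking cells of the wrong kind, and a comparison between them says little about the intended kind.

All three reagents in your second medium undermine FoxP3 that was induced in culture. Most CXCR5+ cells from the littermates will therefore lack it, and probably most from the knockouts too. With little suppression in the control, even an essential gene could appear dispensable. That result would support no conclusion about Tfr function.

Make the cells in one step, since TGF-β induces both markers when endogenous IL-2 is left undisturbed. At activation, add only TGF-β, initially 5 ng/mL, plus anti-IFN-γ and anti-IL-4 at 10 µg/mL each. Omit the IL-2 supplement and the entire second medium. By day 3.5, about 40% or more of the littermate cells should be CXCR5+FoxP3+. Sort double-positives, using a reporter if available, verify FoxP3 protein in each genotype, and establish that littermate cells suppress switching before you interpret the knockout.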